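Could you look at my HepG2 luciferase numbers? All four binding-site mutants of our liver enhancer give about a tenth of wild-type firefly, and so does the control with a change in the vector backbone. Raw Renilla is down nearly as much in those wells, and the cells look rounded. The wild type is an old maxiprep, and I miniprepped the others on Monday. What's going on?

My best bet is that the minipreps are toxic, probably from endotoxin. The backbone control should behave like wild type, and the low Renilla and rounding point to sick cells, so you can't judge the mutations yet.

- Reprep everything side by side, including wild type, with an endotoxin-free midi kit. Dry off the wash ethanol fully, since carryover can also hurt cells.
- Check the DNA by Qubit and gel, because RNA inflates NanoDrop readings and skews the ratio of lipid to DNA.
- Include a wild-type miniprep made Monday's way. If it crashes while the maxiprep works, the prep is responsible.

Repeat in triplicate with about 100 ng total DNA per well of a 96-well plate, and trust the ratios once Renilla is comparable. If clean preps still give low firefly, sequence the whole plasmids.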